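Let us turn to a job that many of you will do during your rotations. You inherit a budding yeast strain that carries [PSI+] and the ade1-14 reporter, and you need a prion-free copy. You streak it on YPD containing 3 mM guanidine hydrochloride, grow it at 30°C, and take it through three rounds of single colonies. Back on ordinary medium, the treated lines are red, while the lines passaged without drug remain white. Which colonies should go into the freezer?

Most of you would pick a few red colonies, check them and freeze them, and you would be right. Guanidine inhibits Hsp104, so the prion seeds stop multiplying and are diluted away as the cells divide.

When would I hesitate over this recipe? I would hesitate if the plates had grown at around 22°C. There, the same concentration can slow even wild-type yeast or prevent it from forming colonies, particularly from a dilute suspension. Cells that do not divide are not cured, so you would first have to look for a workable dose. But our plates were at 30°C, where 3 mM is nearly harmless, and each passage produced colonies. We have no dose to adjust.

So restreak several red isolates on drug-free medium beside the untreated parent, and make sure that the color is stable. Patch them on glycerol too, as you normally would, to exclude respiratory-deficient petites. Then freeze two or three independent isolates that stay red and grow on glycerol.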